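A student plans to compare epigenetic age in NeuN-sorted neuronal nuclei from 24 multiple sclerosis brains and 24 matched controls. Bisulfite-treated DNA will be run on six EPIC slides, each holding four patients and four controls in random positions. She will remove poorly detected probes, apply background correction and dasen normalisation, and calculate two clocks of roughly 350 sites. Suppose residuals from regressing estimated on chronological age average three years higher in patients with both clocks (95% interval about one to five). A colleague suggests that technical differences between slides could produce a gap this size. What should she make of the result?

Your colleague is right that slides can shift methylation values, sometimes enough to move a clock by a few years. But each of your slides holds four patients and four controls, so a shift affecting a whole slide moves both groups equally and cancels from their difference. Random placement likewise protects against position effects. To produce three years, the artefact would have to act selectively on patients within slides, and nothing here suggests that. Slide variation is much more likely to have widened your interval than to have created the gap.

It is also worth asking what the clocks were built on. Clocks of this size were generally trained on bulk tissue, and rely on age-related changes at their sites carrying over to the sample being tested. Sorted neurons do not divide, lack the glial contribution of bulk brain, and contain abundant hydroxymethylcytosine, which bisulfite reads as methylation. Their estimated ages may therefore be offset or rise at a different rate. However, both groups are neurons and are matched, and your regression removes a common offset and age trend. Provided the estimates track chronological age, this affects how literally you take the unit of years much more than the direction of the difference.

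Finally, NeuN-positive nuclei include several neuronal subtypes, and selective loss in MS could change the mixture. Even a ten-percentage-point shift would require subtypes differing by about thirty clock years to explain the whole gap, so this is unlikely to dominate.

I would report modestly higher epigenetic age in MS neuronal nuclei, about three years with an interval of one to five, and explain that the balanced layout makes slide differences an implausible cause. Adding slide to the model should leave the estimate nearly unchanged. Agreement between the clocks is supportive, although they share the same samples, and the result shows an association without establishing that MS causes faster ageing.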